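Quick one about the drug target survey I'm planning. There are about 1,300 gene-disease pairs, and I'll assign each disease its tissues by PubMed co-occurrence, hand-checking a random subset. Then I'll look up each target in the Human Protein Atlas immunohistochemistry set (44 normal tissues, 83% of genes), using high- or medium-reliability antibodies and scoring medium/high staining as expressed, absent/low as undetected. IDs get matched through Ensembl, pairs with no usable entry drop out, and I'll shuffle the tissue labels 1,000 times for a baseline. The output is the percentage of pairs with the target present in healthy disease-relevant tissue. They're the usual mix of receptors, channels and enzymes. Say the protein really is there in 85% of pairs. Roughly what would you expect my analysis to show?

I'll follow a protein that really is in the right tissue and see where it could get lost. First it needs an atlas entry and an acceptable antibody. Failures here leave the denominator too, so 83% coverage doesn't simply multiply your result by 0.83. It mainly shrinks the sample and tilts it towards well-characterised proteins.

Next, the protein has to be in the piece examined. The atlas uses small tissue cores and limited anatomical regions, so a receptor confined to one brain nucleus or to sparse nerve endings can be missed even when the organ is correctly assigned.

Then its epitope has to survive fixation and stain at least moderately, which is where I expect the largest loss. Abundant enzymes often will, but many receptors and channels work at low copy numbers and stain weakly. The reliability filter supports an antibody's specificity without guaranteeing that sensitivity. Your rule also turns genuine low staining into a negative, and all these misses stay in the denominator.

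To report even 80%, you would need to detect about 94% of the true positives, ignoring false ones. I don't find that plausible for these targets. With a rough sensitivity of 60–75%, I get 51–64%. Having several tissues per disease offers some rescue, but false staining can't offset much, since only 15% of pairs are truly negative. Shuffling tests whether the tissue match beats chance and cannot recover missed proteins.

So I'd expect roughly 50–65%, well short of the true 85%, though probably above your shuffled baseline. I'm surer of the direction than the exact figure. I'd report it as the percentage with medium or high staining, rerun with low staining included, split by target class, and check the negatives against tissue RNA-seq or mass spectrometry before calling any target absent.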